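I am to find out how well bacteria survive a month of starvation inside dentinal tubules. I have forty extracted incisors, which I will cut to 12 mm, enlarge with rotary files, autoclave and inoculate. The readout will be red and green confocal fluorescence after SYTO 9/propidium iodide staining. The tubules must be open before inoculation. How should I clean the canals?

Whatever I choose will also modify a large surface that later sits in dilute dye. Materials regarded as mere containers often keep some of what passes through them, because many feeble attractions add up. Chromatographers meet this when an acidic peptide lingers in their system and appears in the next injection, credited to the wrong sample.

My container is dentin, and any red it keeps will be credited to dead cells. I could blame starvation for something my cleaning did.

The obvious cleaner, NaOCl, is the specific risk. It degrades collagen, EDTA worsens the erosion, and the dentin can then stain red without any bacteria, probably through trapped dye. The stain weakens away from the canal, so it would pass for a gradient of death. The evidence is mostly qualitative, but neither rinsing nor thiosulfate repairs the damage, and I have no need to risk it.

So I will leave NaOCl out of every preparation step. I will file under saline, remove the smear layer with sonically activated 17% EDTA for the shortest time that opens the tubules in a pilot, and rinse with ultrapure water. Uninfected roots, prepared and imaged identically, should score almost no dead cells.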